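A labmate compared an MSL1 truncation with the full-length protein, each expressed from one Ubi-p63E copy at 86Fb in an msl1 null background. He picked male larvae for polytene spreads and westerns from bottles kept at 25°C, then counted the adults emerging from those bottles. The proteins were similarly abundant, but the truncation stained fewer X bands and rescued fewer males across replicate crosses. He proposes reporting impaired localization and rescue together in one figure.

His reading is sound. Combining these assays becomes risky when larvae for spreads are grown at 18°C and survival is scored at 25°C. Ubi-driven protein can be more abundant in the cooler animals, at least for co-expressed MSL1 and MSL2 at this site, so the images and counts may then reflect different doses. Here the larvae and adults came out of the same 25°C bottles. Rearing temperature cannot have separated the assays, and there is no reason to add a cold-reared series.

He can proceed with the ordinary analysis. For each cross, he should express rescued males relative to the appropriate sibling class, then compare truncation and full-length lines using crosses as replicates. Band counts should be scored blind and summarized per larva. The western belongs in the figure because it argues against a simple shortage of the truncated protein, and the site and copy number already match.

The legend should state the rearing temperature, and the text can say that the truncation impairs both X localization and male rescue under these conditions.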